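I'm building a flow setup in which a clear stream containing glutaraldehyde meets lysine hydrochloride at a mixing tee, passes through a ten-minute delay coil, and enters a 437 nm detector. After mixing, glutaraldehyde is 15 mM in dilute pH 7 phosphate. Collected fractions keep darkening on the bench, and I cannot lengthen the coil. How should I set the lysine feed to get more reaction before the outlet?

Most people would concentrate the feed, but that also delivers more salt, which can slow the reaction. At the outlet, 200 mM might trail even 20 mM.

Hold flow and pH steady and step through mixed concentrations of 20, 50, 100, 150 and 200 mM. Also run 50 mM with 150 mm NaCl replaced by exactly 150 mM after mixing; a reduced signal implicates salt. Divide each steady outlet absorbance by the common absorbance of day-old high-dose fractions, read in the same cell. Select the largest ratio. The peak may lie near 50 mM, but that is uncertain, so let your measurements locate it.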